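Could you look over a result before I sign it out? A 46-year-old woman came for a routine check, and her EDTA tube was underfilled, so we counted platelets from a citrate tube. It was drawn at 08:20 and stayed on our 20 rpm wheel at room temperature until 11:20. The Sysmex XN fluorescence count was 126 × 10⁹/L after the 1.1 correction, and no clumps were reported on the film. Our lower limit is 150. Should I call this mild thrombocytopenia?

Her count is probably normal. Three hours on the wheel typically costs a citrate sample about 30% of its count through clumping, around double the loss in a standing tube. The familiar 10–20% allowance is too small, and neither fluorescence nor the dilution factor restores those platelets.

Estimate the fresh count as measured count / (1 − fractional loss). For her, that is 126 / 0.70, or about 180 × 10⁹/L. Do not apply 1.1 again. The film does not exclude this explanation, since small aggregates escape a criterion of five platelets per clump.

Report 126 with a comment describing the handling, and mark 180 as approximate, because losses differ considerably between patients. Then obtain a properly filled EDTA tube and run it promptly before assigning a diagnosis. EDTA counts hardly change on a wheel.

If she proves to clump in EDTA, count citrate immediately or keep a magnesium sulfate tube upright, inverting it only at collection and before analysis. Magnesium sulfate generally holds steady at rest, but three hours of rotation depletes it about as much as citrate.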